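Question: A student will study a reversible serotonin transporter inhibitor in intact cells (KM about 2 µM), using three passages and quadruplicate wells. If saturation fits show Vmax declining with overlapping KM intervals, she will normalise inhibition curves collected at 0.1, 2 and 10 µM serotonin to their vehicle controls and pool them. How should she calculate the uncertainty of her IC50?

Model answer: Pooling treats different substrate levels as repeats of one measurement. Yet substrate redistributes a cycling protein among its states, so a state-selective ligand may have a different true potency at each level.

Here, rising serotonin fills the inward-facing state. An inhibitor favouring it can gain about threefold in potency across her range. She would mistake that trend for scatter, and her average would understate potency at 10 µM.

Overlapping KM intervals alongside a falling Vmax do not justify a common IC50, since wide intervals can mask an uncompetitive contribution. She should run the three curves in parallel for each passage and fit them separately. For each passage she should calculate log[IC50(0.1 µM)/IC50(10 µM)], then obtain a confidence interval across passages and transform it back. If it excludes 1, she should reject pure noncompetitive inhibition and give each IC50 its own interval.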